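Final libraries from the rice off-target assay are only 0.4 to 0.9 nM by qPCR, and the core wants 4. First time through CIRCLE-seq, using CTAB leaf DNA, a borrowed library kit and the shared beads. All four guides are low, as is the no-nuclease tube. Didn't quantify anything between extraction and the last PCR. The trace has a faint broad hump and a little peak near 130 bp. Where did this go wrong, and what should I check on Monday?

My best bet is that too few circles reached the cleavage step, because the CTAB DNA was overestimated or carried inhibitors. Four low guides suggest a shared problem, but the no-nuclease tube should be low anyway. The 130 bp peak is probably adapter dimer, which fits low input and also inflates your qPCR values.

On Monday, check these in order:

1. Measure the starting DNA and any leftover circles by Qubit. You want about 25 µg per sonicated prep and 125 to 250 ng of circles per cleavage. A much higher NanoDrop reading suggests RNA, while a 260/230 below about 1.8 suggests carryover. Treat with RNase and repurify, or re-extract young leaves with a sorbitol prewash.
2. Test the shared beads on a DNA ladder at your protocol's ratios, since modest losses compound over many cleanups. Replace them if recovery of fragments of 300 bp and up is below roughly 70%. Mix well, use fresh 80% ethanol and don't overdry.
3. Test the borrowed kit on about 50 ng of clean, sheared DNA. A poor library with good beads implicates the kit. Confirm that the primers match the adapters and that hairpin adapters got their USER treatment.
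4. Digest a target PCR product with your Cas9 and guides. If none cuts, try fresh Cas9, since dead enzyme would make every tube resemble the control.

If those pass, take one prep through with Qubit readings after every cleanup. Heavy losses are normal, but almost nothing after the first exonuclease treatment implicates end preparation or adapter ligation. Almost nothing after Plasmid-Safe points to USER, kinase or circularization, so replace those reagents and the ATP-containing buffer. If you sonicated and circles stay scarce with clean DNA and good reagents, fragment about 4 µg enzymatically to 300 bp in EDTA-free buffer and compare recovery. It can be much higher, possibly because the ends ligate better. Pool preps if necessary to reach full cleavage input.

Ask whether the core can load a weaker pool. Pooling your indexed libraries, cleaning at 0.8× and eluting small may allow a diagnostic run for on-target reads. I'd still remake them for the real data, because extra PCR cycles won't restore missing sites.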